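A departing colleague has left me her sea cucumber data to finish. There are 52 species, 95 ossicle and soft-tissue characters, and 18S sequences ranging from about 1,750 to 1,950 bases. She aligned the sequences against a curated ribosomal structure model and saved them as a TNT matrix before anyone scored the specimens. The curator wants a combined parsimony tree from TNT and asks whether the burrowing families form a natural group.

The main thing is to append the morphology to her matrix with the columns just as they stand, and run a normal combined search.

Ribosomal sequences of unequal length beside anatomy did make me pause. When whole fragments go unaligned into a program such as POY, each candidate tree gets its own alignment. Bases can then be rearranged in favor of the anatomical grouping, and real molecular disagreement fades from view. The remedy there is to settle homology from structure wherever possible and free only the doubtful stretches.

But her columns were set before the anatomical scores existed, and TNT will evaluate those same columns on every tree. Ossicle characters may outvote some sites, but they cannot move a base. I have no reason to cut this into fragments or compare constrained with unconstrained optimization.

So my jobs are the routine ones.

1. I'll match species names between the files and check that unsequenced ends and unscored characters are entered as missing.
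2. I'll look over the alignment for ordinary errors and decide on any unreliable columns to exclude before seeing a tree. I'll also record how internal gaps are treated.
3. I'll concatenate the two blocks with equal character weights.
4. I'll search from many random addition sequences with branch swapping, continuing until independent runs repeatedly reach the same best length, and take the strict consensus.
5. I'll calculate jackknife and Bremer support. Resampling has its familiar meaning here, because it draws individual characters.
6. I'll run the sequences and morphology separately, as I would for any combined study, and describe where they disagree.

The curator will get the consensus, the support for the burrowing group if it is recovered, and a note on which data favor it. As with any fixed matrix, those results are conditional on the alignment, so I'll archive it with the trees.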